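RNase H digestion is meant to count R-loops, where RNA has displaced one DNA strand, by removing their signal from a gel. Some survive when the displaced strand folds up, probably because the fold is very stable, and so go uncounted.

Universal influenza primers are meant to identify subtypes. Validated mainly on bird viruses, they can fail on virus-rich pig swabs, probably through poor sequence matching. Both tests report an unfamiliar form as an absence.

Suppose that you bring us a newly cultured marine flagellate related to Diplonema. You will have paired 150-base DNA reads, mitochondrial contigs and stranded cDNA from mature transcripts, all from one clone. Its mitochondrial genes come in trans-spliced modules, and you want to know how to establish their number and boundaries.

An aligner also has a preferred form, namely RNA that resembles its gene. Edited RNA escapes it as folded R-loops escape the enzyme. In studied diplonemids, dense A-to-I and C-to-U editing at module ends truncates alignments, so ordinary ends look like missing mini-modules. We would suspect an inflated count in your isolate too, although relatives cannot settle that.

We advise locating the module bodies first, then extending both neighbours of every gap into their genomic flanks. Recode G as A and T as C in both sequences and align without gaps. Restore the bases, and check that differences run from genomic A to cDNA G or genomic C to cDNA T. If they do, and DNA reads exclude variants, enlarge the existing module instead of adding one.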